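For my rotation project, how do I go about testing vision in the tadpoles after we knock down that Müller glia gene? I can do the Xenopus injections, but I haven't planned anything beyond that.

Start with an optomotor assay at about stages 46 to 48, roughly a week after fertilization in laevis. Put single tadpoles in shallow, clear lanes on a tablet showing drifting stripes, and film from above. Run about six 30-second trials in alternating directions and score, blind, how often they follow. Get this working on wild types before injecting. If they follow poorly, try preference for a white over a black background.

Once it works, vary contrast and stripe width, and retest after several minutes of bright light or continuous stimulation. Müller glia support retinal function, so a deficit may only appear when the task is demanding.

Inject both cells at the two-cell stage with a fluorescent tracer, since one good eye can mask a defect. Aim for 20 tadpoles per group from each of three clutches, including control-injected siblings, and test at the same time of day. Check spontaneous swimming and tap responses so you don't mistake poor movement for poor vision.

Morpholinos can fade by these stages, so confirm knockdown at testing age or use F0 CRISPR. Section some eyes to check retinal layering and Müller markers, and confirm any phenotype by rescue or a second reagent. If behavior is normal, electroretinography is a good next step. Check now that your animal protocol covers feeding stages, because an amendment could outlast your rotation.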